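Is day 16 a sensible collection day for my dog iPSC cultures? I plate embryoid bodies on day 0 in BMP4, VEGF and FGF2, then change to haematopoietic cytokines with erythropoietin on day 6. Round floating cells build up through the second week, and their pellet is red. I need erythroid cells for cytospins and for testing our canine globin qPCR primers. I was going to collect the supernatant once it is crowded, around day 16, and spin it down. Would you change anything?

Your plan is fine, so collect on day 16.

Waiting for a crowded supernatant causes trouble in this system when the target is CD34+CD45+ progenitors. Those cells appear around days 6–7, as the first round cells detach, and can be gone by day 9. Someone sorting them should aim for day 7 and check neighbouring days.

You want erythroid cells, however, and those are what accumulate. Round cells keep increasing until about day 18 and become overwhelmingly erythroid, which fits your red pellet. Losing the earlier progenitors costs you nothing, so you have no need for an early harvest or daily CD34/CD45 staining.

Collect the medium, rinse the wells gently, and pool the rinse with it. Count the viable cells, set some aside for cytospins, and pellet the rest for RNA extraction. Check morphology on the slides as usual. These cultures appear to be mainly primitive, so expect embryonic and fetal-type globin expression, and include an adult canine erythroid RNA control if you are also testing primers for adult globin.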